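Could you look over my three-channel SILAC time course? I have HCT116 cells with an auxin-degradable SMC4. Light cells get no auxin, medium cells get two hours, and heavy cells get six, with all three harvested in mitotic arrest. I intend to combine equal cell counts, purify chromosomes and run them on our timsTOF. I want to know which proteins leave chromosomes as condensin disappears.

Keep the three channels apart until the chromosomes are pure. Condensin loss appears to weaken chromosomes, so a shared preparation could lose about half of those in a depleted channel, mimicking protein departure. Histone scaling alone may fail, possibly because it also inflates contaminants.

Assay each purified sample with PicoGreen before adding SDS, and combine equal DNA masses. Check that core histone ratios are near one, then report log2(R_protein/R_H4), where R is medium/light or heavy/light. Fragility is inferred from one chicken line, so check DNA yield per mitotic cell at each time point.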